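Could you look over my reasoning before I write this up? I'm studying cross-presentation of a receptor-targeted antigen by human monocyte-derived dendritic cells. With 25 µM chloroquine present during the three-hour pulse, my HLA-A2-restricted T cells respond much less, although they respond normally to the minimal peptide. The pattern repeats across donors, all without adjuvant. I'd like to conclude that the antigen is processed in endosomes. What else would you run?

Stain HLA-A2 first. That chloroquine treatment can itself lower it, and abundant peptide may mask the loss in every donor. Support for this effect is modest, so check it under your exact conditions.

1. For every drug and donor, divide background-corrected HLA-A2 fluorescence by the corresponding vehicle value. Also retest the peptide, diluted to match your antigen's response.
2. If both are preserved, this explanation is unlikely. If HLA-A2 drops, say "chloroquine-sensitive" and explain that you cannot distinguish poorer processing from fewer presenting molecules.
3. Base your route on inhibitors that spare HLA-A2 and viability. Try epoxomicin (0.25 µM), MG132 (10 µM) and cathepsin S inhibitor (5 µM), starting 30 minutes early and continuing through the pulse. If both proteasome drugs inhibit, confirm with TAP blockade.
4. Do all this with and without 100 ng/ml LPS, given together with antigen. TLR4 stimulation can make presentation require the proteasome, so your antigen may need two separate conclusions.
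5. Measure CD107a/b after 45 minutes of coculture, before inhibition fades, and interferon-γ overnight.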